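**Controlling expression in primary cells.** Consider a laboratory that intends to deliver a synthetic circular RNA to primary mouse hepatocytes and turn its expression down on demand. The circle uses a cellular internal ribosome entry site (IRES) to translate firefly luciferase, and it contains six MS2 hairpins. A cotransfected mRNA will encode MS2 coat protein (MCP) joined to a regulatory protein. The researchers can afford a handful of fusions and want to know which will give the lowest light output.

The tempting way to shorten the list is to ask what each protein normally acts on. This favors YTHDF2, a known circle-decay factor, and eliminates anything involved in removing caps or tails. It is an unreliable filter. In cultured human cells, tethering the deadenylase CNOT7 or the decapping factor DCP1A reduces luciferase from a synthetic circle more than tenfold. CNOT7 represses even with its catalytic activity disabled. Such strength has not been established in primary cells or with other IRESs, so these two are the first candidates to try, and the choice is made by measurement in the hepatocytes.

First, prepare the target with and without hairpins, together with a hairpin-free Renilla circle. Circularize the transcripts with permuted group I introns. Warm 20 µg of each in 86 µl water to 65 °C for 3 minutes, then chill. Treat with 20 U RNase R at 37 °C for 15 minutes, add 10 U for a further 15 minutes, and purify.

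Second, produce capped, tailed mRNAs, containing pseudouridine and 5-methylcytidine, for MCP fusions of CNOT7, DCP1A, YTHDF2 and Flag. Flag provides the negative control. Use DCP1A itself, since its partner enzyme DCP2 cannot be assumed to substitute.

Third, transfect every fusion with each target, using a delivery method suited to hepatocytes. Reasonable starting conditions are 100 ng of RNA per well of a 96-well plate, split 6:1:1 among effector, target and reference, with a reading at 48 hours.

Fourth, calculate the following separately for each target:

Remaining output = (firefly/Renilla) ÷ (mean firefly/Renilla with Flag-MCP).

Finally, inspect the unnormalized signals. A decline in the hairpin-free wells means that the dose should be reduced and toxicity examined. A complete lack of repression calls for checking that the fusions are expressed and reviewing where the hairpins sit. In all other cases, adopt the fusion that leaves the least output in a hairpin-dependent manner.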